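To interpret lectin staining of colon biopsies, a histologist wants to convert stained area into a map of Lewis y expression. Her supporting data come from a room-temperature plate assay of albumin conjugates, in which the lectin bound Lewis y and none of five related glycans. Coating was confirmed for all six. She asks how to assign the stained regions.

The usual approach assigns all staining to the sole plate hit, but assumes that plate negatives stay negative in tissue. Binding depends on both structure and presentation. Verified coating establishes only presence, and tissue changes the presentation, so any of the five could contribute staining.

Before mapping, retest all six on albumin and polyacrylamide, at room temperature and 4°C, subtracting matching carrier blanks. Check glycosyltransferase transfectants against empty-vector cells too. How often ligands are missed is unknown. If another glycan binds specifically, or remains unresolved, label the regions simply as lectin-reactive.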